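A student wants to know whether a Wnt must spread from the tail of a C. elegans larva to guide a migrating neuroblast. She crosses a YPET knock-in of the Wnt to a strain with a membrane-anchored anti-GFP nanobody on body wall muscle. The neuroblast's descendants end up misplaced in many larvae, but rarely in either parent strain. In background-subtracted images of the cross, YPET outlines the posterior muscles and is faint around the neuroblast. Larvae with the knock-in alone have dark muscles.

A hasty verdict that the nanobody is unreliable would discard a sound experiment. Ligand reaching a cell is roughly the amount secreted minus the amount lost on the way. A trap adds to that loss only if it binds, which a compatible tag does not guarantee. When nothing accumulates on the trap, the ligand's own receptor is worth trying instead. Here YPET coats the muscles only when the nanobody is present, and the neuroblast receives less. Keep the trap, compare misplacement frequencies at matched stages, and read the excess as evidence that Wnt spread matters.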